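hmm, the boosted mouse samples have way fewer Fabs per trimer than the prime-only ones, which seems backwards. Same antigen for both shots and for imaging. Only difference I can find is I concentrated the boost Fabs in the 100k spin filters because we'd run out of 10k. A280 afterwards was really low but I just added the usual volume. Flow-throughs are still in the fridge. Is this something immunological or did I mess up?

It's almost certainly the filter, and probably recoverable. Fab is about 50 kDa, so much of it passes through a 100k membrane. Your low A280 fits that, and the usual volume would have contained far too little Fab.

1. Measure the A280 of the flow-throughs against their buffer, keeping each sample separate. A reading of 1.4 is roughly 1 mg/mL, but they may be dilute, so calculate the total mass. A band at 45 to 50 kDa on a nonreducing gel will confirm Fab.
2. Concentrate them in 10k filters, or 30k if that's what you can borrow. Keep the new flow-throughs until you've checked recovery.
3. Add back the matching retentates if the gel shows they're clean, since the 100k filter will have enriched any undigested IgG or aggregates.
4. Remeasure and remake the complexes with the same Fab mass, antigen mass and final volume as the prime-only samples. Rerun one prime sample alongside them.

If you recover too little, digest more IgG from the remaining serum, or scale down the antigen and volume together to preserve the concentrations.

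I'd only consider an immunological explanation if occupancy stays low with matched input. In that case, compare prime and boost titers by ELISA first. Until then, leave the current boost data out of the comparison.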